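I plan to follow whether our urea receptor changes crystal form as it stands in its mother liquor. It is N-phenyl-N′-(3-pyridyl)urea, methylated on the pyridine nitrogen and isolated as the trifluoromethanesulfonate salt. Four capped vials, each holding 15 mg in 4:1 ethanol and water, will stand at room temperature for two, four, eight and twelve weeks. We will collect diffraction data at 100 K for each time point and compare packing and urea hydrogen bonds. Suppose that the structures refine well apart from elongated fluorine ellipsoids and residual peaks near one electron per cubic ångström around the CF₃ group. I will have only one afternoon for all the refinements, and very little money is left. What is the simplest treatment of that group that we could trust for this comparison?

What would most simply explain elongated fluorines with nearby peaks? Triflate CF₃ groups commonly adopt more than one orientation about the S–C bond, and cooling to 100 K can freeze in that disorder. Peaks near one electron per cubic ångström suit a minor orientation.

Could something else look the same? I would expect twinning or a wrong space group to cause trouble beyond one group, yet everything else refines well. Ethanol or water would sit at nonbonded distances and would not readily explain the stretched fluorines.

Could the whole anion be disordered? That would matter, because its oxygens may accept the urea hydrogen bonds. But I would then expect distorted ellipsoids or residual peaks around the sulfonate too, and those described are confined to CF₃.

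Might my treatment create or conceal a change of form? I would recognize a new form from its cell, symmetry, packing and hydrogen-bond partners, none of which depends materially on how the fluorine density is divided. Donor–acceptor distances should barely move. I would not count a changed occupancy alone as a new form, since it can vary with the crystal and its cooling.

Could I just leave the group unsplit, then? The packing comparison would probably survive, but unmodeled density worsens the precision, and splitting takes minutes and costs nothing. Masking the anion would remove the likely acceptors, while further data collection would buy little.

What would I do with the afternoon? I would use the ordinary two-position model for the fluorines, with occupancies summing to one, similarity restraints on the C–F and F···F distances, and restrained displacement parameters. I would apply the same restraints at every time point showing the disorder, letting each occupancy refine. I am confident that this is sufficient, and expect smaller residual peaks with essentially unchanged urea geometry.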